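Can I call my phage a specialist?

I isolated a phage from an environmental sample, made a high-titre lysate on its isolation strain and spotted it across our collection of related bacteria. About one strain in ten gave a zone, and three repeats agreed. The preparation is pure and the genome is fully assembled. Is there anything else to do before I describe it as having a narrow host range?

Yes, grow it on a second permissive strain. Your repeats show that this stock is narrow, but the same phage from another host might inhibit several times as many strains, even around 70% of a collection. That can happen with identical genomes, after CsCl purification, and between hosts whose annotated restriction-modification systems match. Host-dependent methylation is suspected but unproven.

Spot the two stocks alongside each other at the same titre, in triplicate, noting clear, turbid and missing zones. Compare them with Dice similarity, 2c/(a + b), where a and b are their positive counts and c is the number shared.

If they differ, retest gradient-purified material, sequence for mutations and stray prophages, and swap hosts to see whether the range follows the latest one. Plate dilutions too, since a concentrated drop can clear a lawn without replicating.

Big shifts have a thin evidence base, and you should see little change if the resistant strains lack the receptor. Until you have checked, write "narrow when propagated on strain X".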